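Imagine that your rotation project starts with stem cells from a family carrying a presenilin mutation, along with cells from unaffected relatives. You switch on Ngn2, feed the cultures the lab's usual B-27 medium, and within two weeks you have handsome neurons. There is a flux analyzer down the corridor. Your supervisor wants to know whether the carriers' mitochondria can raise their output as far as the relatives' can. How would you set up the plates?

Most of us would use the cultures as they are. But think about what they have been fed. Ordinary B-27 contains catalase, superoxide dismutase, glutathione and vitamin E. With all that protection, a vulnerable neuron can show as much reserve as a healthy one.

So on day 5, as you remove doxycycline, move carriers and relatives into medium made with 2% B-27 minus antioxidants, and refresh it every three days. Those wells are your main experiment.

Then be patient. If you co-induce miR-9/9* and miR-124, the gap may open by day 12. With only Ngn2, you may wait until day 20, so measure on both days. Subtract the oxygen consumption left after rotenone and antimycin A from both the FCCP and baseline rates, then divide maximal by basal. Count nuclei and stain for maturity, so that dying or lagging cells don't fool you.

The antioxidant explanation is likely but unproven, and labs disagree, so test it with sister wells in complete B-27. If the carriers fall short, call it vulnerability under reduced antioxidant support.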